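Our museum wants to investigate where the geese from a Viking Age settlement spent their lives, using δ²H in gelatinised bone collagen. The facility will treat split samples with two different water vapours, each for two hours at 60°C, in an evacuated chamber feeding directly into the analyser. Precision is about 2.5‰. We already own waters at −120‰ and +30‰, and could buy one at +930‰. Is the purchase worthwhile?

Buy it, because your collagen will probably respond only weakly to the vapour. With this online arrangement, plan on about 6% of its hydrogen exchanging, with a spread of roughly 5–10%.

Multiply that proportion by the difference between waters. Your existing pair spans 150‰ and would separate the splits by only 9‰, against an uncertainty of about 3.5‰ on the difference. Pairing −120‰ with +930‰ should give a little over 60‰, which you can measure well.

The traditional 17–25% would promise around 30‰ from the bottles you own and make them seem adequate. It comes predominantly from offline equilibration, where returning moisture may exaggerate exchange, so even a reduced version is a poor basis for planning.

For every goose, find f = split difference/(1050α), reporting the fractionation factor α you adopt. Then calculate δnon-exchangeable = (δtotal − f × δex)/(1 − f), with δex = α(δwater + 1000) − 1000.

Reports from different facilities are inconsistent, so verify the separation on a few extracts, with standards, first. Do not carry the 6% over to feathers or hotter treatments.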